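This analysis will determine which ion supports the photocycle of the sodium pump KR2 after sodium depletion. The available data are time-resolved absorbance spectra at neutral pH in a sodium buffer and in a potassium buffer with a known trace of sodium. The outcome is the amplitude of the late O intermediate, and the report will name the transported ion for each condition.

Because KR2 weakly transports potassium, the potassium buffer cannot serve as a blank. Our primary contrast will be O in potassium minus O in non-transported N-methyl-D-glucamine, with residual sodium, pH and ionic strength held equal. A positive difference will be assigned provisionally to potassium, since 1 mM sodium alone gives almost no O at neutral pH. Reports vary among laboratories, so we will check this by potassium titration.

Transport claims will require voltage-clamp recordings. O amplitude can vary independently of pumping, and its absence will not count as evidence of proton transport.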